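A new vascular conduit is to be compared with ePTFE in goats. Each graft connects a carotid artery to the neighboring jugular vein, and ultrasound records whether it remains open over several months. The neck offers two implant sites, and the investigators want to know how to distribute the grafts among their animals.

Head drainage equals left jugular flow plus right jugular flow plus collateral flow. A graft of either material can constrict its vein within roughly four weeks. One graft threatens one term. Two threaten both jugular terms, leaving collaterals that may be insufficient to prevent fatal brain edema.

Therefore, give up pairing, implant one graft per goat, and preserve the other jugular. Image both veins weekly, and treat bilateral narrowing as a brain hazard requiring prompt veterinary review, even with open grafts. Findings vary between laboratories, so test this reasoning against your own scans.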